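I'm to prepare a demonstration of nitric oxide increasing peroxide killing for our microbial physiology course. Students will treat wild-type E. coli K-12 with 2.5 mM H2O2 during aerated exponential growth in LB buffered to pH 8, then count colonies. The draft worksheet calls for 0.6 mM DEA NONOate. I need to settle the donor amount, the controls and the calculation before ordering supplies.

These cells are wild type, with working catalases, and they will face millimolar peroxide. Under those conditions killing tracks how far NO inhibits catalase, so I want a donor dose that inhibits it thoroughly.

I would think differently about a catalase-deficient strain at 0.2–0.75 mM H2O2. There, 0.6 mM donor gives no sensitization while 0.06 mM does, and keeping the larger amount conceals a pathway involving blocked respiration and Fre. But the class isn't using that mutant or asking what remains once catalase is gone.

For our strain, 0.6 mM inhibits catalase almost completely, whereas a tenth of that leaves about half the activity. The smaller amount would still stop respiration, but the respiratory block isn't what killing follows here. Cutting the donor would just weaken the demonstration.

The procedure can therefore be the ordinary one. Each bench will grow its culture at 37 °C and plate a starting sample. Students will then divide the culture four ways, into untreated, donor alone, peroxide alone and both together. They will sample all four at the same time, dilute and plate. I'll give everyone the same batch of buffered medium and matching flasks, because pH and gas loss alter how much NO the cells see.

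Next day they will divide each count by the starting count to get a surviving fraction. Multiplying the donor-alone and peroxide-alone fractions gives the survival expected if the agents act independently. They can report sensitization if the combined fraction lies below that product by more than the scatter among replicate cultures across the benches.

The worksheet should conclude that NO increases peroxide killing. It shouldn't say that catalase is NO's only target, since this exercise doesn't test that.

I see no need for an extra low-dose arm. I'll leave the donor at 0.6 mM and order enough for that.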